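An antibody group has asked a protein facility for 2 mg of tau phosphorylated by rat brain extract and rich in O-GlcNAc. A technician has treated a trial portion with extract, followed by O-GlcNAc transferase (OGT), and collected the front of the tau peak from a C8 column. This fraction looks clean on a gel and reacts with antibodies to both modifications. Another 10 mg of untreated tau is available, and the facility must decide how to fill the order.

Labeling the trial fraction "O-GlcNAc enriched" would mistake the presence of sugar for high occupancy. Phosphorylated tau shows no detectable sugar enrichment on C8, even with only a few phosphates, probably because its many phosphoforms overlap. The front of the peak is therefore likely to match the crude reaction.

The facility should give the untreated tau to OGT first, allowing three days, and then cut the C8 peak into narrow fractions. For each, the mean GlcNAc count is (fraction mass − unmodified mass)/203 Da. After confirming that the count varies across the peak, the technician retains the richest fractions. The others are dried, desalted into ammonium bicarbonate, dried again and recycled through OGT and the column. The combined pools should contain roughly 3 mg.

Brain extract comes last, applied to the desalted pool with Mg-ATP and 10 µM PUGNAc to stop its O-GlcNAcase from removing the sugar. This order sacrifices only a modest boost to glycosylation and changes overall phosphorylation little. Sites close to the sugar can receive less phosphate, so any that matter to the antibody group should be checked individually.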